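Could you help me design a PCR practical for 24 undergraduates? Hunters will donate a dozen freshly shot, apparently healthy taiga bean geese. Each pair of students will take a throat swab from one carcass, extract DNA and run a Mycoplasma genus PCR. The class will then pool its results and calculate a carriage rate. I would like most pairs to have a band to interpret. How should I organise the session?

Change the swabbing step first. In healthy-looking bean geese sampled after hunting, throat swabs miss nearly every carrier found at the cloaca, where most birds test positive. Your students would see mostly empty lanes and wrongly conclude that carriage is rare.

Have each pair take a cloacal swab and run the genus-specific 16S rRNA PCR beside positive and negative controls, then pool the results as detected carriage. A different donated species would call for trying both sites on 15–20 birds first. For these bean geese, write "swab the cloaca" on the worksheet.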